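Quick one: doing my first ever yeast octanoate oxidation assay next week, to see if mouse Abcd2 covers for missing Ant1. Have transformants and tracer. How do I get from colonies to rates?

Grow on ethanol, feed intact cells [1-14C]octanoate, and count both CO2 and acid-soluble products. Skip the usual oleate induction: oleoyl-CoA is an ABCD2 substrate and appears to compete with ATP, which can hide rescue even in washed cells while the ANT1 control works fine. Allow about five days, using three transformants each of wild type with vector and ant1Δ with vector, ANT1 or Abcd2.

- Grow for 24 hours in selective medium with 0.3% glucose, then overnight in 2% ethanol, 0.67% yeast nitrogen base, 0.1% yeast extract and 25 mM potassium phosphate, pH 6, with required supplements. Omit Tween 80, an oleate ester, and check that your promoter works without oleate (CTA1 does).
- Wash twice and resuspend in glucose-free buffer, such as 50 mM MES, pH 6.
- Start with 0.1 to 0.5 OD units in 200 µL with 10 µM octanoate (about 200,000 dpm). Incubate at 28°C in septum-sealed vials, each holding a separate tube of 2 M NaOH.
- Stop by injecting 100 µL of 2.6 M perchloric acid into the cells, and trap CO2 overnight.
- Remove unused octanoate by chloroform/methanol/heptane extraction, then count the aqueous phase and trap, letting chemiluminescence fade first.

Add the two counts, subtract an acid-killed blank, and divide by specific activity (dpm/nmol), minutes and OD units to get the rate.

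Pilot wild type and mutant at 15, 30 and 60 minutes to find a linear range with a clear gap. Abcd2 rates reproducibly above vector indicate rescue, but confirm expression and peroxisomal targeting before trusting a negative. Include a cell-free vial too, because acidified octanoate is volatile enough to reach the trap.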